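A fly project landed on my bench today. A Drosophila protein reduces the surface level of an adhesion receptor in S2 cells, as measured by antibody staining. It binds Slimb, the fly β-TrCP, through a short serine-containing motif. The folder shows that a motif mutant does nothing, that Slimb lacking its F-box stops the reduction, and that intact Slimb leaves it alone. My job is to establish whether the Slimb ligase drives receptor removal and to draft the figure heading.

The customary move is to count the mutant and the dominant negative as two confirmations, but both take the same motif out of service. Any other protein that docks there could be shut out too. Intact Slimb does not settle this, since it might release the site while the fragment stays on. That is untested, but I cannot assume equal occupancy. For now, my heading is "Receptor removal requires an intact motif and is blocked by a Slimb fragment."

I need to take away the cells' own Slimb. Flies have one such gene, whereas in human cells I would target both paralogs, singly and together.

1. I will deplete it with two nonoverlapping double-stranded RNAs and measure the protein remaining.
2. I will check in those cells that turnover of a known substrate, such as Armadillo, fails. Otherwise my depletion may be too weak to interpret.
3. For each treatment, I will divide staining with our protein by staining without it, because depletion may shift the baseline. A ratio of one means abolished activity, the control-RNA ratio means intact activity, and anything between means reduced activity.
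4. I will measure adhesion, surface receptor and total receptor separately, since degradation could stop while removal continues.
5. If depletion abolishes activity, I will attempt rescue with RNAi-resistant Slimb.
6. Most importantly, I will compare our protein with its mutant in knockout and add-back cells, using inducible knockout if viability demands it.

If the two constructs become equivalent without Slimb and separate again on its return, the motif's effect needs the ligase here. A gap that remains after knockout supports a ligase-independent role.

Activity that outlasts RNAi earns only "persists after knockdown," with any reduction stated, even if Armadillo accumulates. This reasoning comes from HIV-1 Vpu in a few human lines, where findings conflict, so I have to see for myself what holds in fly cells.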